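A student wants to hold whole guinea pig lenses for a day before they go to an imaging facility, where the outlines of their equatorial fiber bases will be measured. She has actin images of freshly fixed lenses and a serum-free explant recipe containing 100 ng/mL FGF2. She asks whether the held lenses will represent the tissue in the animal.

Basal outlines are shaped partly by FGF, which restrains protrusions throughout culture.

**1. Why might her recipe mislead her?** It is meant to induce differentiation. Whole mouse lenses need only about 1 ng/mL, and 5–25 ng/mL already reduces protrusions further and crowds the tips.

**2. What should she try?** No guinea pig dose is established here, so she should test 0, 0.5, 1 and 5 ng/mL for 24 hours.

**3. How should she choose?** She should align cultured and fresh images at the fulcrum and select the closest match in both hexagonal packing and posterior lamellipodia.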